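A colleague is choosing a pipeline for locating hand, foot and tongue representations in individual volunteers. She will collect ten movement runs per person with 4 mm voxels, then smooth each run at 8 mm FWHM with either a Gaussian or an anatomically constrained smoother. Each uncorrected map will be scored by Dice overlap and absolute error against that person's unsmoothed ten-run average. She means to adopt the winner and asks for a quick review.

The plan omits the option most likely to win. In motor maps scored this way at 6–12 mm, constrained smoothing beats the Gaussian, but both lose to no smoothing on Dice and absolute error. She would be adopting the smaller of two losses. I recommend these changes.

1. Add an unsmoothed arm, and run each smoother at 3, 6, 9 and 12 mm. This matters most, because it shows whether smoothing gains anything.
2. Score each run against the average of the other nine. A reference containing the scored run shares its noise, which may flatter the unsmoothed map.
3. Calculate Dice, absolute error and correlation for each movement, and decide beforehand which governs the choice. Smoothing shifts z-values, so the first two can worsen while correlation improves. Use permutation tests for inference, since constrained smoothing probably breaks random-field assumptions.
4. Generate white noise on each volunteer's voxel grid, apply both smoothers at the same FWHM, and compare the variance left in gray matter. If it is similar, matching FWHM suffices.
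5. If the constrained variance is higher, narrow the Gaussian until they agree, then rescore on held-out runs. The match is approximate because real noise is spatially correlated.

Why does the constrained smoother come out ahead of the Gaussian? It cuts connections across the white and pial surfaces, which both limits leakage and leaves fewer voxels to average, especially when voxels are about as large as the cortex is thick. It therefore smooths less at the same FWHM. That may account for part of its lead, but how much comes from each effect is unknown.

If the lead disappears after matching, she should choose between the narrower Gaussian and no smoothing on her chosen metric. If it persists, she can credit anatomy and adopt constrained smoothing at widths where it also beats unsmoothed data.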